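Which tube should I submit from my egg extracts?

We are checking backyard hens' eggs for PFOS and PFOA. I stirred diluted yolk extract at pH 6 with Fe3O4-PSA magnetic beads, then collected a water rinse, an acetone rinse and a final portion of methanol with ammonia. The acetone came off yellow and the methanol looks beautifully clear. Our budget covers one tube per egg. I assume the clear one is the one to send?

The usual choice is the basic methanol, because weak anion-exchange cartridges keep PFAS bound during organic rinses. That reasoning is unsafe with your beads. Acetone alone can strip long-chain PFAS from Fe3O4-PSA in half a minute, so your clear tube probably contains just the leftovers and could make a contaminated egg look clean.

Submit the yellow acetone tube, using polypropylene and no PTFE-lined caps or other fluoropolymers. Warn the laboratory that fat and pigment probably came off with the analytes. For future eggs, chill the extract at −20 °C for an hour and filter out the fat before it meets the beads, then use acetone as your eluent.

This behaviour is known from milk work with a single source of particles, so confirm it for yolk. Run a blank, an unspiked control and a spiked control, add labelled standards only after elution, and measure all three fractions. For each, calculate 100 × (found − unspiked) / added, correcting for the portion of extract used. Store your other tubes until you have that answer.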